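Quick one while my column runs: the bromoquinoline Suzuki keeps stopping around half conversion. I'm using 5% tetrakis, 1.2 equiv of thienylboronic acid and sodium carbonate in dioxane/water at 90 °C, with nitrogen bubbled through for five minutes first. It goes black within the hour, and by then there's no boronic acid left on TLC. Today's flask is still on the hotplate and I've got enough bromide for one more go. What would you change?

Your boronic acid is most likely protodeboronating, as thienyl ones do quickly in hot aqueous base, especially the 2-isomer. The blackening suggests the catalyst is dying too, so I'd fix both.

For today's flask, cool to about 60 °C and add another equivalent of boronic acid in degassed dioxane, in portions over an hour, with 2 to 3% fresh catalyst alongside the first portion. If nothing moves in two hours, work it up and recover the bromide.

For the last run, use 2% XPhos Pd G3 or G2, 1.5 equiv of fresh boronic acid and 2 equiv of 0.5 M aqueous potassium phosphate in THF, between room temperature and 40 °C. This catalyst activates quickly enough for coupling to outrun decomposition. Sparge the solvents for 20 minutes, add the base last and check after 30 minutes. Try 10 mg first.

If you only have tetrakis, make sure it's bright yellow, and use 1.5 equiv of the pinacol or MIDA ester at about 80 °C, or feed in 2 equiv of the acid slowly.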